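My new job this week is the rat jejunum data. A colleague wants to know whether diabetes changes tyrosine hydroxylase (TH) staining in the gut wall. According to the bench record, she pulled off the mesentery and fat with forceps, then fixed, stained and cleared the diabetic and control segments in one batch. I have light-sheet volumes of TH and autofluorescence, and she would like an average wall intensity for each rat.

Pulling the mesentery off with forceps is what catches my attention. That tug could strip outer muscle and the myenteric plexus along with it, and she might never have seen it happen. Bare submucosa makes a convincing outer surface even in micrographs, so a routine outline could make handling damage look like neuropathy.

I'll start with blinded 3D surface models of the full segments, made from both channels, and examine the whole circumference for edges of missing muscle, consulting slices when unsure. Wall counts only if its myenteric and submucosal plexuses are both complete. Segments without any such wall are out. Weak TH under intact muscle stays, since that could be the diabetes.

Bright stumps of incoming nerves may also cling to the wall. Autofluorescence alone won't reliably show them, so I'll trace them in TH and clip them off. With mucosa and lumen excluded, I'll divide summed original TH by the remaining volume.

The support for this is anatomy and limited neonatal mouse examples. For rats, I'll check by measuring before and after trimming and comparing the fraction removed per group.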